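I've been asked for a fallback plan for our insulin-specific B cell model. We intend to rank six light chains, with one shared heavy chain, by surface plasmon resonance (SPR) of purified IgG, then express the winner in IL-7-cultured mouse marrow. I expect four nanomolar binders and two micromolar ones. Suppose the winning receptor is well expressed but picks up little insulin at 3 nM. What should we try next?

My reflex is to hunt for a still tighter IgG. Yet that would repeat a step in which candidates are judged in one form and employed in another. Whenever selection runs through a stand-in, the best performer may be among the rejects, and testing only the winner will never reveal it.

Our stand-in is secreted antibody, and the real job belongs to surface IgM. With insulin, a severalfold SPR advantage can turn into a disadvantage on the cell. Examples are few and unexplained, and SPR error may contribute. Still, declaring the whole panel too weak could mean abandoning a good receptor already in our freezer.

So the fallback is to reopen the ranking: soluble affinity doesn't reliably order these receptors, even for monomeric insulin at equal expression. I'll leave out the micromolar pair, since SPR is adequate for so coarse a cut, and express all four nanomolar clones beside a nonbinder. Within a common narrow gate of Fab-stained surface immunoglobulin, I'll titrate singly biotinylated insulin from 0.1 nM to 10 µM. I'll repeat with unlabeled insulin, detected by a noncompeting antibody after quick, identically timed washes, and measure half-lives by chasing labeled insulin with excess competitor. We'll advance whichever is best occupied near physiological levels, wherever SPR places it.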